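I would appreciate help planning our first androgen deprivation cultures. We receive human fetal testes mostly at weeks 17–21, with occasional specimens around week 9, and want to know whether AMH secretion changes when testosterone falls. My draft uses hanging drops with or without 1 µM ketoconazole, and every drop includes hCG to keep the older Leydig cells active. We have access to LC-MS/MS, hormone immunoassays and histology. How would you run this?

The hCG in every drop is what catches my eye. It can drive steroid production enough to obscure ketoconazole's partial inhibition, so unchanged AMH might simply mean that testosterone never fell. Your older specimens should manage without it, as their basal output over two weeks is sufficient to show a decrease.

Start with MEMα and add 10% fetal bovine serum, glutamine and pyruvate at 2 mM each, and insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin at 1× each. Leave out both hCG and LH.

Cut each specimen into 1 mm³ pieces and share them among four arms matched at 0.1% DMSO: vehicle, 1 µM ketoconazole, 1 µM flutamide, and 1 IU/mL hCG. That last arm is the only place for hCG, and it tells you whether the tissue can respond. Maintain the pieces in 40 µL drops for 14 days, renewing all medium every 48 hours. Keep one cumulative pool per piece, accepting that you will miss short-lived changes.

Run testosterone and androstenedione by LC-MS/MS first. Percentage suppression is 100 × (1 − treated/mean of that fetus's vehicle pieces), and tests should be paired within each age group. Look for testosterone to drop by around two thirds at week 9 and by a third or somewhat more in older specimens. Establish this at both ages before proceeding. If the effect is feeble, try a dose range while examining cords, cleaved PARP and BrdU, because cords can suffer at 10 µM.

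Next, assay secreted AMH, INSL3 and inhibin B, since staining may miss functional changes. Flutamide checks specificity and should reduce all three in young tissue without moving testosterone. Treat a flat result in older tissue cautiously, given its milder deprivation.

Labs have had mixed outcomes, and whether low hCG doses interfere is unknown. Check locally by running vehicle and ketoconazole both with and without hCG before allowing it back.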